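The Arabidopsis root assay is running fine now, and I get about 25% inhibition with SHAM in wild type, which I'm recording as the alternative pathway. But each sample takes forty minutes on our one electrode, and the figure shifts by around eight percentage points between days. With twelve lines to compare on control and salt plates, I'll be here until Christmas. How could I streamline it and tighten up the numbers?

I'd switch to measuring AOX capacity, adding KCN and then SHAM. Your 25% should be recorded as SHAM-sensitive respiration, because electrons divert to the cytochrome pathway when AOX is blocked. Capacity usually gives a clearer comparison, while actual flux needs oxygen isotope discrimination.

1. Aim for 20 minutes per run, with about five minutes each for baseline, 1 mM KCN and SHAM. Handle cyanide stock in a hood and keep the waste alkaline.
2. Titrate SHAM once, starting around 2 mM. It can stimulate root peroxidases, so cross-check with 0.2 mM n-propyl gallate.
3. Prepare the next sample during each run, keeping root mass and time since cutting constant. Rinse the chamber with ethanol, if it tolerates it, then water, to limit carryover.
4. Stagger sowing so ages match, calibrate daily at a fixed temperature and use fresh inhibitor.
5. Run six lines plus wild type on both media each day in random order, reshuffling lines between rounds and fitting day as a block. Four replicates then take eight days of about five hours.

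First run six wild-type samples in one day. If they also scatter by eight points, blocking won't help much, so pool more roots and check stirring. If it's still too slow, borrow an optical oxygen plate reader for screening and confirm the best lines on the electrode.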